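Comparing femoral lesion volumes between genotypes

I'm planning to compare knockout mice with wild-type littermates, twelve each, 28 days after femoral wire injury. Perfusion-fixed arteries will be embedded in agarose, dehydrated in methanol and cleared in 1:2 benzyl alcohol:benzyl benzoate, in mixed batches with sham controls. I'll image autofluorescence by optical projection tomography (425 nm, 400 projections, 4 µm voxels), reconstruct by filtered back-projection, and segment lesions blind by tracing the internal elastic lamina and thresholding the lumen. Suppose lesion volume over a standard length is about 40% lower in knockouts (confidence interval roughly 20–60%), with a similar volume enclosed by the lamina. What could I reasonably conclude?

Your measurement is the space between the internal elastic lamina and the lumen, so I would first ask how well the reconstruction places those boundaries. Elastin autofluoresces well, and a cleared mouse femoral artery is small and transparent enough to suit this method. Blur and threshold choice could still shift an edge by a voxel or so, making volumes differ from histology.

That error would apply to both genotypes. As a rough illustration, if measured lesions were 40 and 24 µm thick, correcting both by 4 µm in either direction would change a 40% reduction to about 36–44%. To create the whole difference, the boundary would need to be misplaced by around four voxels in one genotype alone. That is unlikely with blind tracing and common settings, and your shams will show how much apparent lesion the method produces by itself.

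Methanol and clearing also shrink tissue and extract lipid. Uniform shrinkage largely cancels in the ratio, and mixed batches prevent processing differences from following genotype. Knockout lesions could shrink differently if their composition differed, but they would need to lose an extra 40% of their volume. That is implausible for wire injury lesions made mostly of smooth muscle cells and matrix, particularly with similar volumes inside the lamina.

You could reasonably conclude that the knockout reduces neointimal lesion volume at 28 days by about 40%, with the data compatible with roughly 20–60%. The similar volume enclosed by the lamina indicates less lesion within a similarly sized vessel, and hence more preserved lumen, with no evident difference in remodelling at that boundary. Report the absolute volumes as those of cleared tissue. Whether the reduction reflects proliferation, migration, matrix deposition or early thrombus would need histology and earlier time points.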